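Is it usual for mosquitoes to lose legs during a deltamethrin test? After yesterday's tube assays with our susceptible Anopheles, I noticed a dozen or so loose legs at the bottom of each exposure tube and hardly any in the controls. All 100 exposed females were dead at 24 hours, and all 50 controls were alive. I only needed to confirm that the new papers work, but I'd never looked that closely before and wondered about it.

Yes, leg loss is a familiar effect of deltamethrin and other pyrethroids. They cause repeated nerve firing and spasms, and mosquito legs detach easily at a weak point near the base. Finding hardly any in the controls points to the insecticide rather than rough handling.

With 100% mortality and no control deaths, your papers have passed. Record the batch number and result, reseal them and refrigerate, letting them reach room temperature before opening next time.

When you test field mosquitoes, you may see survivors with missing legs. Score them by what they can do at 24 hours: those that can stand and fly in a coordinated way count as alive, and those that cannot count as dead.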